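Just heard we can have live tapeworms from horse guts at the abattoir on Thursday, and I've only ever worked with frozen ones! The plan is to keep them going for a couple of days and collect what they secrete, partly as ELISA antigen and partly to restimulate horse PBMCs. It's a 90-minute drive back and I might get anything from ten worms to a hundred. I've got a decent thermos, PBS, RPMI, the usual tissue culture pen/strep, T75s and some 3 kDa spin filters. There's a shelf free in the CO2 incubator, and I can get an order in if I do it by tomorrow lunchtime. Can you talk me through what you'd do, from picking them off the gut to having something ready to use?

I'd wash them thoroughly, culture without serum and rely on the first 24 hours. They're probably Anoplocephala perfoliata, which can fade quickly, and bacterial endotoxin is your main obstacle with PBMCs.

Order gentamicin, amphotericin B, low-binding 0.22 µm filters, endotoxin-free PBS and an endotoxin assay, plus blood agar and a protein assay if needed. Add ciprofloxacin and a mycoplasma test kit. Gut worms can carry mycoplasma, which can survive pen/strep, pass filters and stimulate PBMCs without showing on plates or endotoxin assays.

- At the abattoir, look around the ileocaecal junction and ease worms off with blunt forceps. Rinse until visibly clean, then transport in PBS with pen/strep at 37 °C, in tubes inside the prewarmed thermos. Take two litres of warm PBS and keep each horse's worms separate.
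- Back at the lab, wash five or six times in fresh vessels with 10 µg/mL ciprofloxacin added, keeping intact, moving worms. Incubate for one to two hours in RPMI with standard pen/strep, 5 µg/mL ciprofloxacin, 50 µg/mL gentamicin and 0.25 µg/mL amphotericin B, then discard that medium.
- Culture in more of the same at 37 °C in 5% CO2, starting at one worm per 5 mL and five to eight per T75. With a big haul, culture the best and freeze the rest. Keep flasks in their own tray. Ciprofloxacin doses are uncertain for tapeworms, so if numbers allow, compare motility, mycoplasma and PBMC responses using one flask without it.
- Collect and replace medium at about 6, 24 and 48 hours, sooner if it yellows. Remove dead worms, plate each harvest, test it for mycoplasma and discard cloudy flasks. Process a worm-free flask identically.
- Spin at 500 g for 10 minutes to remove eggs, then 2,000 g for 20 minutes, and filter. You can freeze at -80 °C here.
- Concentrate cold, about 20- to 50-fold, in prerinsed 3 kDa filters, exchanging into PBS three times. Filter again, measure protein and endotoxin, and freeze small aliquots.

For ELISA, titrate coating around 1 to 5 µg/mL against positive and negative sera. Give PBMCs your cleanest early, mycoplasma-negative harvests at 1, 5 and 20 µg/mL, alongside the worm-free control, ConA and LPS matched to the measured endotoxin. Batches high in endotoxin may still suit ELISA.

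If you can, collect blood from the infected horses on Thursday for likely positive sera.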